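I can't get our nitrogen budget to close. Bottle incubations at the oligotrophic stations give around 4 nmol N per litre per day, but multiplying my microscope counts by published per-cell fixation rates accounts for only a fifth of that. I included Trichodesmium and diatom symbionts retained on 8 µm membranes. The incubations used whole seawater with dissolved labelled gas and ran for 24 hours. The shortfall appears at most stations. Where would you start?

I'd start with the small diazotrophs that your counts leave out. The incubations include everything, whereas an 8 µm membrane passes much of the Crocosphaera and UCYN-A, and UCYN-A lacks the pigments to show up by autofluorescence anyway. These groups often account for half or more of fixation in oligotrophic water, so they could plausibly supply your missing 3 nmol N per litre per day.

The quickest test is to size-fractionate the incubations. Run triplicate 4 litre bottles for 24 hours as before, then pass each through an 8 µm membrane onto a precombusted GF/F, alongside whole-water bottles. Rinse the large fraction onto its own GF/F for analysis, and take natural abundance samples for both fractions. If the large fraction gives about 0.8 nmol per litre per day, your estimate was sound. Some label moves from large cells to small ones during incubation, so confirm who is there. Count Crocosphaera on 0.8 µm membranes or by flow cytometry, and filter 2 litres onto 0.2 µm for nifH qPCR targeting it and UCYN-A. If you have archived DNA, you can do that now, remembering that gene copies aren't cell counts.

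If most of the activity is in the large fraction, look next at the published per-cell rates, which vary more than tenfold. Recalculate with their full range, and check that you haven't mixed rates per cell, heterocyst and trichome. Trichodesmium is also patchy and floats in Niskins, so drain a whole bottle for counting, and count Hemiaulus symbionts by epifluorescence. In H. hauckii, at least in North Pacific blooms near 30°N, they can fluoresce only red and be invisible on membranes. If that host is abundant but looks empty, gently crush live cells on glass, count heterocysts per host whatever their colour, and multiply by hosts per litre. NanoSIMS on your own incubated cells is the fallback for local rates.

Finally, check that the rate calculation uses measured 15N2 enrichment, ideally from each bottle, and test the gas batch for labelled ammonium and nitrate, which inflate apparent fixation. Until then, use the bottle rate in the budget and report the microscope estimate as the contribution of large diazotrophs.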